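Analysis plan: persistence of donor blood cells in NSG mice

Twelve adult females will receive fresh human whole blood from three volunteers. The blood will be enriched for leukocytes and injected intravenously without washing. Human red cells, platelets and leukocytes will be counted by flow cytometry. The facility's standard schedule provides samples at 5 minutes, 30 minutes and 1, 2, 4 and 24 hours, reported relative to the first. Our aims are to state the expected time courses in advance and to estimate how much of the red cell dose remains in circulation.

**Expected course.** Relative to 5 minutes, we predict that red cells will exceed 100% during the next 2–4 hours and be scarce at 24 hours. We predict no opening dip. Sequestration is already under way by the first standard sample, which therefore marks a low point, and the apparent release of cells afterwards registers as a gain. Platelets should move similarly, while leukocytes could increase by up to about tenfold at 30 minutes. We specify direction only, because prior evidence is sparse and the magnitude is inconsistent.

**Timing.** A preliminary run with frequent sampling from 1 minute will establish where the minimum falls. All study animals will also have a baseline drawn at 2 minutes.

**Inoculum.** Recipients will be matched for weight, and each will receive approximately one billion cells in 200 µl, because dose affects the rate of loss. About 20 µl of washed fluorescent mouse red cells will be included as an internal reference. We will confirm their signal beforehand, since some GFP strains label only nucleated cells.

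**Primary outcome.** With Q defined as human red cell events divided by reference events, recovery will be 100 × Q(sample) / Q(inoculum). This requires no estimate of blood volume. The facility's relative values cannot serve this purpose, because they omit everything lost before the denominator was measured. If half the dose were circulating at that moment, they would overstate the circulating fraction twofold. Raw, relative and recovery curves will be presented together for every mouse.

**Quality control.** No observation will be capped or excluded for exceeding 100%. A rise with stable reference cells will be considered consistent with re-entry, although it cannot establish where the cells were held. An unstable reference will prompt a review of sampling and staining.

**Summary measures.** We will not fit a single decay through the rising phase. Any half-life will be accompanied by the observed interval containing the 50% crossing. Ranking the volunteers by red cell quality would require a separate experiment with leukoreduced cells.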